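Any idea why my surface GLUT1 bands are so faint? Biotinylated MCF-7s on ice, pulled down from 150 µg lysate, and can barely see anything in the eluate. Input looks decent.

My first suspect is the elution, if you're boiling the beads, because GLUT1 aggregates when heated. Look for signal in the wells or stacking gel. With sulfo-NHS-SS-biotin, elute in SDS sample buffer with 50 to 100 mM fresh DTT for 30 minutes at 37°C.

Otherwise, you probably need more material, since GLUT1 has few exposed lysines and can label poorly even when plenty is at the surface. Use 500 to 1,000 µg lysate with 50 to 100 µL bead slurry and load the whole eluate. Label twice for 15 minutes with freshly dissolved reagent at 0.5 to 1 mg/mL in PBS, pH 8.

First, though, reprobe your blot for transferrin receptor. If that's faint too, replace the reagent and check the beads. If it's strong and these changes don't rescue GLUT1, label its glycan using periodate and aminooxy-biotin, or quantify confocal colocalization with a plasma membrane marker and confirm by fractionation.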